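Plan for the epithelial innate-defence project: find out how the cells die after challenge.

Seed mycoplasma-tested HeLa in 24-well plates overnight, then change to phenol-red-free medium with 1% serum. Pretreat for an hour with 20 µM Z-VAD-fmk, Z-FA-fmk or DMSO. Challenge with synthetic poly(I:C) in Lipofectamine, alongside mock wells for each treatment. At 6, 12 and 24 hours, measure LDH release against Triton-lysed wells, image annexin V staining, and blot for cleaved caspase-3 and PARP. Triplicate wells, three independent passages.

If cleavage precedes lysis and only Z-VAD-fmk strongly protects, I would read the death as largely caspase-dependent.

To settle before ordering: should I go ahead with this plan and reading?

I start with what these cells go through. They drop to 1% serum, spend an hour with inhibitor, and then take up lipid complexes that deliver double-stranded RNA to endosomes and the cytosol. Low serum and Lipofectamine can both injure them, but the mock wells for each treatment should reveal that background, and low serum reduces interference in the LDH assay.

My main worry is that blocking caspases could change how a cell dies. With caspase-8 inhibited, RNA sensing can trigger necroptosis, so Z-VAD-fmk might fail to protect even when death normally requires caspases. That route needs RIPK3, however, which standard HeLa cells generally lack. It would also hide protection, whereas the proposed reading applies only if protection is strong.

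Could the inhibitor protect for the wrong reason? Fluoromethyl ketones also inhibit cathepsins, which might escape from damaged endosomes, but Z-FA-fmk tests that possibility. A cell with permeabilised mitochondria might also stay intact under Z-VAD-fmk yet never divide again. That would undermine a claim of lasting survival, but the question here concerns how death is carried out within 24 hours.

Following a dying cell further, I expect it to expose phosphatidylserine, round up and eventually leak, since no professional phagocytes are there to clear it. Annexin V then also stains it from inside, so neither staining nor LDH alone identifies apoptosis. Caspase-3 could even drive lysis through gasdermin E, but that would still be caspase-dependent. If cleavage and lysis first appear together, their order will be unresolved, and the stated criterion already guards against overreading that result.

I would go ahead as planned. If cleavage precedes lysis and only Z-VAD-fmk strongly protects, I am fairly confident that calling the death largely caspase-dependent over this period carries little risk of misleading you.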